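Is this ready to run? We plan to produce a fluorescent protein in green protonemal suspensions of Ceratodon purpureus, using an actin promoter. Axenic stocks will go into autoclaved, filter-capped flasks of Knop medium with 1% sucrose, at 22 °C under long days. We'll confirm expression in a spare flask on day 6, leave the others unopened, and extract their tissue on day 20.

Best answer: People will warn you about contamination, but axenic stocks in sterile, unopened flasks leave little opening for it.

My concern is the fortnight between your check and your harvest. An early measurement only vouches for conditions whose effects have already appeared. Anything that acts slowly will pass inspection and then go on acting while nobody is looking.

In your flasks the slow influence could be sucrose. Illuminated Physcitomrella expressing from actin5 can look fully productive after a week in 1% sucrose and have no product left before three weeks are up. Glucose also removes most of it, with no real gain in biomass. There is no known mechanism, and I can't say that Ceratodon does the same. If it does, you'll approve the batch on day 6 and extract nearly empty tissue.

I would make sugar-free medium the default, since green moss in the light feeds itself. Try Knop with microelements and 1 g/L MES, pH 5.5. If you want to keep sucrose, compare at least three flasks with it and three without at each of days 6, 13 and 20, which should reveal any late divergence. If its purpose is to encourage caulonema, test 10 µM 1-naphthaleneacetic acid instead, as this auxin gives Physcomitrella both caulonema and more product. Commit the main batch once you know total protein yield per flask at harvest.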